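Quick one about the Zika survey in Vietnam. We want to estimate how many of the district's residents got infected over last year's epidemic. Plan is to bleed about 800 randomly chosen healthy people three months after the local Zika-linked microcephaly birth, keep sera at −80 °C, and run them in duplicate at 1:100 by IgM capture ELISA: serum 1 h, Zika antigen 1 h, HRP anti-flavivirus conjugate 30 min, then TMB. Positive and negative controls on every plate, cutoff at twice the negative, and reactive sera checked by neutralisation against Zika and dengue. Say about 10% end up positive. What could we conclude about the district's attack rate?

Assuming those positives are confirmed as Zika, you could treat 10% (roughly 8 to 12%) as a lower bound. The true attack rate could be considerably higher.

The difficulty is timing. Microcephaly usually follows infection early in pregnancy, so the virus was circulating roughly six to eight months before that birth. Add three months and you're bleeding people nine to eleven months after known transmission. IgM peaks in the first few weeks and declines over the following months. Some people keep detectable Zika IgM beyond a year, but others will have dropped below your cutoff, and those with previous dengue, common in Vietnam, often make a weaker IgM response to begin with. You don't know what fraction you'd miss, and neutralising only the reactive sera can't recover them.

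For the attack rate, screen the same 800 sera for Zika NS1 IgG, then run Zika and dengue neutralisation on the positives and a random sample of negatives. Stored pre-epidemic sera, if available, would let you subtract older exposure.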